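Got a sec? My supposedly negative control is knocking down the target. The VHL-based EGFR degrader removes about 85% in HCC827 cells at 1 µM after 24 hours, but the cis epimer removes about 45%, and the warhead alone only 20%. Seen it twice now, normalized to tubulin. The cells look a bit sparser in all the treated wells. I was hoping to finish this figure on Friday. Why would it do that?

Most likely you're seeing EGFR inhibition and cell stress on top of real degradation. HCC827 cells depend on mutant EGFR, and the cis epimer still carries a working inhibitor, so 24 hours at 1 µM can cause both receptor loss and apoptosis. That fits the sparser wells, though it may not explain the whole gap between epimer and warhead.

1. Inhibition and toxicity come first. Dying cells lose EGFR in ways tubulin won't correct for. Shorten treatment to six to eight hours, lower the dose and normalize to total protein. Blot phospho-EGFR and cleaved PARP to see whether the loss tracks inhibition and death.
2. The epimer may contain some active trans compound. With a potent degrader, 1% contamination supplies 10 nM, which could be plenty. Ordinary LC-MS can miss this, so ask for an HPLC method that resolves the pair, and repurify if needed.
3. The linked molecule may destabilize EGFR independently of VHL, promoting lysosomal turnover more than the warhead does. Rescue by 100 nM bafilomycin in a short treatment would support that, and a lower dose may avoid it.

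For Friday, run all three compounds at 10, 100 and 1,000 nM for eight hours, alongside DMSO. Add 100 and 1,000 nM degrader and epimer wells pretreated for an hour with 50 µM VH298, plus VH298 alone. If that rescues only the degrader, the epimer's effect is VHL independent. If it rescues both, suspect contamination. Without VH298, use 1 µM MLN4924, which tests cullin dependence more broadly. Set up a parallel 24-hour plate at the lower doses in case degradation is slow.

Build the figure around a condition where the degrader works and the epimer stays near baseline, keeping the 1 µM result in the supplement. If there's no clean window, show all three compounds with the rescue, and attribute only the rescued portion to VHL. An imperfect negative control doesn't sink the figure.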